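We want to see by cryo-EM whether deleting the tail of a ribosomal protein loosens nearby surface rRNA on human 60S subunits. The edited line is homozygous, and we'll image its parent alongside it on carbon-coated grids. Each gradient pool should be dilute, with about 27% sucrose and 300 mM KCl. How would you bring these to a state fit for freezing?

Most people would first ask about wild-type subunits mixed in with the mutant ones, but a homozygous line disposes of that. The harder issue is that you are looking for disorder, and must pass through a step that can create it. Moving a complex into a cleaner solution can deprive it of something that was steadying it, perhaps by softening its encounters with filters and air.

For free 60S subunits, sucrose appears to give that protection. Remove it for the sake of contrast and they can aggregate, while a trace may leave a superb core with a disordered rim, even on carbon. If the parent's rRNA is disturbed too, you could miss a real difference. If the mutant is merely more easily damaged, you could report loosening that never occurs in cells.

So carry both samples through concentration in 12% sucrose and freeze them in about 1.2%. To one volume of pool, add five volumes of 9% sucrose, 60 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. Concentrate to about 2 µM with no further washes. Just before plunging, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.

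Compare maps built from equal numbers of particles and filtered to around 6 Å. If the mutant lacks density, prepare both again with more sucrose before crediting the loss to the deletion.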